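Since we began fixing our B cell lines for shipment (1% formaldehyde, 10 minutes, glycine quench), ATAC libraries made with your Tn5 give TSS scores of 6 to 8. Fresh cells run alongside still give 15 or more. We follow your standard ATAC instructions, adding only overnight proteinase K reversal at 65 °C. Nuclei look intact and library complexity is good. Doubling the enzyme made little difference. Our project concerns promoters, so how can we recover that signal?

First try tagmenting the fixed nuclei at 55 °C instead of 37 °C, for 30 minutes in a thermocycler without shaking. Your fresh controls show that the enzyme is working, and good complexity suggests that reversal is adequate. Most likely, 1% formaldehyde is reducing the contrast between promoters and background, and a hotter reaction can restore some of it. Hope for scores about half as high again, though the gain may vary between lines. Budget for more mitochondrial reads and slightly less enhancer coverage. Keep fresh cells at 37 °C, as heat lowers their score.

To get closer to fresh quality, ship the cells cryopreserved. B cell lines generally freeze well. Slow-freeze healthy cultures in serum with 10% DMSO and ship on dry ice. Thaw quickly, wash, and proceed as for fresh cells, removing dead cells if viability is below about 85 to 90%.

You could also fix more lightly, with 0.1% methanol-free formaldehyde in PBS for 5 minutes at room temperature, followed by 125 mM glycine and two cold washes. Keep your current reversal. If the fix is a biosafety requirement, get the change approved first, as a lighter one may not inactivate EBV or other agents.

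Two smaller contributors are worth checking. Fixed cells resist lysis, and nuclei that look intact may still be poorly permeabilised, so try 0.1% NP-40, 0.1% Tween-20 and 0.01% digitonin for 5 to 10 minutes on ice, then a Tween-only wash. Time in transit can also degrade samples, so keep it short and cold.

To settle it in one experiment, split a culture into fresh, cryopreserved, 0.1% and 1% samples, tagmenting the 1% at both temperatures. Process the fixed ones both immediately and after a mock shipment, and add a 1% sample with longer lysis. About two million read pairs each will show whether temperature, dose, storage or lysis matters most. Compare TSS scores and mitochondrial fractions, since the fraction of reads in peaks alone can hide the gain.

Your existing libraries should still be useful for strong promoters, and deeper sequencing will improve their counts, though it won't raise the TSS score. Avoid comparing fixed with fresh samples directly, and use one preservation method and one tagmentation temperature for every line in the final study.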